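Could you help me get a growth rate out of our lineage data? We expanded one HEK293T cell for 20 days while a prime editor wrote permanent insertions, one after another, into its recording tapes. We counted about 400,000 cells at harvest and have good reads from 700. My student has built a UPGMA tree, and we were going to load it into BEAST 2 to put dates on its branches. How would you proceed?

Let the topology move too. Re-dating a frozen UPGMA tree with an editing model can more than double inferred growth, possibly because misplaced cells push divisions early. Infer topology and times jointly in SciPhy, with the origin fixed at 20 days. If that is unaffordable, multiply every UPGMA branch by 20 divided by the root height, then fit a birth-death-sampling model with those times fixed. Estimate the sampling fraction, since fixing it at 700/400,000 can also bias growth. Evidence is limited, so check your net growth rate r by comparing exp(20r) with 400,000.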